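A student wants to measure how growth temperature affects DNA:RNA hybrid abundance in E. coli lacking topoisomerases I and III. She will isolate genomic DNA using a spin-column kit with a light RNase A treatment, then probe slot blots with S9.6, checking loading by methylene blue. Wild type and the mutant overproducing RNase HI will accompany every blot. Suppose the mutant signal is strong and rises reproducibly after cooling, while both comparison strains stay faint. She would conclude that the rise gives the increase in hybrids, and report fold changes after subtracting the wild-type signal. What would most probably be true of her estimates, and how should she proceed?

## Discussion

What does S9.6 see? It binds hybrids, but it also binds double-stranded RNA. Would her preparation remove that? Not reliably. Duplex RNA can survive light RNase A treatment and come through the column. Methylene blue checks loading, but it cannot tell me what the antibody bound.

Could RNase A be destroying hybrids instead? It can at low salt. But her signal is strong and her treatment is uniform, so I rank that lower.

Do the faint comparison strains settle the matter? At first they seem to. Yet subtracting wild type assumes that both strains carry the same background. Losing these topoisomerases disturbs supercoiling and transcription, which could increase overlapping sense and antisense RNA. Cooling could add to that. And RNase HI overproduction? It acts in living cells, where it relieves many of the mutant's defects. It could therefore lower duplex RNA indirectly. A faint blot shows that the signal depends on hybrids, but not that it consists of them.

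So what do I expect? Hybrids probably do rise after cooling. But I think there is a substantial risk that mutant-specific duplex RNA inflates their apparent abundance and survives her subtraction. The fold change could then be wrong in either direction, depending on how that background responds to cold. I cannot tell its size from these blots.

How should she proceed? I would treat every preparation with RNase III under conditions that spare hybrids. I would then split it and incubate the halves with and without purified RNase H. She should calculate fold changes from the signal that RNase H removes, within the blot's linear range, instead of subtracting wild type.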